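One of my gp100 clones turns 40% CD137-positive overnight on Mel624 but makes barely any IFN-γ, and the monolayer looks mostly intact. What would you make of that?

Most likely the clone recognizes Mel624, but weakly. CD137 can come up with less stimulation than substantial IFN-γ release needs, so 40% positive can go with very little function. I'd consider three explanations, in this order.

1. The clone has low avidity, or the tumor presents too little peptide, or both. Low avidity is common in clones raised on high peptide doses or anchor-modified gp100 peptides. Check HLA-A2 and gp100 in your Mel624 stock, since both can vary, and thaw an earlier vial if either is low.
2. The clone is tired or was restimulated too recently. Retest 10 to 14 days after stimulation, following a night or two in low IL-2, or go back to an earlier freeze.
3. The CD137 is left over from expansion or reflects weak alloreactivity. Compare with the clone alone and, assuming it's A2-restricted, with an A2-blocking antibody.

One plate should separate these. Titrate native peptide on T2 cells from 1 µM to 1 pM, alongside Mel624 with and without peptide and a PMA/ionomycin control. Read CD137 and IFN-γ, and count surviving targets at 5:1, because a monolayer can hide modest killing.

If pulsing Mel624 restores function, the clone works and natural presentation on this line is below its threshold. It may still kill another A2-positive melanoma with more gp100, so try one before dropping it. If even PMA/ionomycin gives little IFN-γ, the problem is the cells, and the TCR may be worth moving into fresh ones. If it needs around 100 nM peptide or more, I'd favor another clone.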